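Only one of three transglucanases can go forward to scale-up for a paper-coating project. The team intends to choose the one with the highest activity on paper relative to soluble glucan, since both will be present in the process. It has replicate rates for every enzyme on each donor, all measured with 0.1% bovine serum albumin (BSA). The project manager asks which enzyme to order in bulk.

Ranking the existing ratios is usual, but may reward the least sticky enzyme. Suppose adsorption leaves a fraction f of paper activity C, while soluble activity S is unaffected. Then the measured ratio is fC/S, and differing f values can reorder candidates.

Around 3% BSA probably raises f by blocking fibres. Hence, titrate each enzyme on both donors across 0–10% BSA, and compare ratios where paper activity first plateaus. Check the assumed adsorption using soluble-donor assays: recovery = activity eluted after overnight contact with paper ÷ matched paper-free activity. Recovery should rise with BSA. Confirm the winner under process conditions before ordering.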